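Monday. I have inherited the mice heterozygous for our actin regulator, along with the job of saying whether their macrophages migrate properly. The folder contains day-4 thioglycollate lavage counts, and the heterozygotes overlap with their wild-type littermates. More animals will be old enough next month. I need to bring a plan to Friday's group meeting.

I am tempted to write "no phenotype," but what would slow cells look like? Fewer would arrive each day, and each might stay longer, producing this same overlap. I don't know how often that happens, so I have to test movement over a short window.

I'll inject 1 mL of 4% thioglycollate and, on day 4, randomize within genotype to intraperitoneal LPS (1.25 µg in 250 µL) or PBS. Four hours later I'll count live F4/80-positive cells, gating out eosinophils. Retention is the LPS geometric mean over the PBS geometric mean, and Q is heterozygous retention over wild-type retention. Its interval comes from the interaction in a log-count model.

I need a pilot first to confirm that our LPS lowers wild-type counts and to estimate s, the standard deviation of natural-log counts. Each arm then needs about 32s²/(ln Q)² mice for 80% power.

I'm booking transwells now, regardless of the outcome, using LPS-free cells with and without MCP-1. If Q's interval excludes 1 and the transwells agree, migration is altered. To say "normal," I need both intervals inside margins I set this week.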